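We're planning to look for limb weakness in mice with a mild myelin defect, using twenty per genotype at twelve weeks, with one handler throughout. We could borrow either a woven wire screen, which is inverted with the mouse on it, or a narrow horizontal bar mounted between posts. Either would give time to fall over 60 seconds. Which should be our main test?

Ask how many ways each device allows an animal to stay attached. Where contacts can cover for one another, losing one changes little. Plant researchers see this when a pathogen protein still comes down with an immune receptor whose recognition domain has been removed. The remainder of the receptor sustains the association, so the assay says little about that domain.

Your screen puts a hold within reach of every paw. It could keep a poorly gripping mouse aloft and lead you to overlook the phenotype.

On cage tops, impaired mice can match controls, probably by holding still with their hind paws hooked and tails wrapped, so even a well-powered null leaves a large deficit possible. For your mesh and your line, that is a suspicion, which you can check by filming a few animals and scoring how they hang.

Make the bar your main test, provided it is about 3 mm across, and mount it roughly 60 cm above padding. Over three trials, record falls and whether mice haul up their hindquarters and travel. Score reaching a post as success, confirm that most controls manage after practice, and describe any deficit as involving strength or coordination.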